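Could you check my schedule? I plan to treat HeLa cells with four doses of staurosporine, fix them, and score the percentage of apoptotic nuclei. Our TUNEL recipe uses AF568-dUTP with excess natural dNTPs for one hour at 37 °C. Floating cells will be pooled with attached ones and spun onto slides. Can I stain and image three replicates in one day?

Losing detached, dying cells is the usual worry, but you are collecting them.

Your mix does offer one enzyme two kinds of substrate, and in such contests the slower one gets used less. That spoils a measurement when each site has to carry its own label. In counting individual DNA breaks, natural nucleotides probably outpace the bulky dye and leave some tails wholly dark, so that job calls for excess dye and about 12 hours.

You, however, are scoring apoptotic nuclei. Each has so many ends that labelling a fraction makes it plainly positive. Keep your mix and the one-hour incubation, stain all three replicates in the morning with your normal controls, and image them that afternoon.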